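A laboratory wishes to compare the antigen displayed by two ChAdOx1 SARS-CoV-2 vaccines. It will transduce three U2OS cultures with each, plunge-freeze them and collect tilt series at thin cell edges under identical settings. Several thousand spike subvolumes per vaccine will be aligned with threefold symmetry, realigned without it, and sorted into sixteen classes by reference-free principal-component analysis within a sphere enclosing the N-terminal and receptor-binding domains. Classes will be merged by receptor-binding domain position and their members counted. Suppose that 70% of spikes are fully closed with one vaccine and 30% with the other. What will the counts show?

Raising a receptor-binding domain moves about 25 kDa of protein by roughly 2 to 3 nm, within the region being classified. Threefold alignment establishes the spike axis, and releasing the symmetry lets a single raised domain appear. Sixteen classes leave room for closed spikes and for open ones in different rotations, which are then merged.

Could the sorting of noisy images create the proportions? Some spikes will be misassigned, and some classes will partly reflect viewing direction. However, both vaccines share the cell type, imaging and processing, and no reference imposes a conformation. Such errors should mainly narrow the difference. For illustration, misassigning 15% in each direction would turn 70% and 30% into 64% and 36%. Erasing the gap would require nearly random sorting, in which case the class averages would not show distinct states. Counting error with thousands of particles is only about one percentage point.

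The counts will show mostly closed spikes for the first vaccine and mostly open spikes for the second, at roughly 70% and 30% closed, probably with a somewhat narrower gap.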